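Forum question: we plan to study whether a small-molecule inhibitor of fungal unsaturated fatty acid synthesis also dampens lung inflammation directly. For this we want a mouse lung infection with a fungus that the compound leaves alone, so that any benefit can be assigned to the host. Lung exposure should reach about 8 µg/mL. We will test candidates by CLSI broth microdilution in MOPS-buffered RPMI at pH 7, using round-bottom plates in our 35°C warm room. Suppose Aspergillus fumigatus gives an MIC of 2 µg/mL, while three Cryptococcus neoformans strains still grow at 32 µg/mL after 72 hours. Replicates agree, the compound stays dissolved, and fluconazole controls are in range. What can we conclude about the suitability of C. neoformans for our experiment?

Growth at 32 µg/mL gives a fourfold margin over the expected lung exposure, and three strains agree. Solubility and the fluconazole controls argue against a technical failure, while the Aspergillus result shows that the compound is active in this medium. But your experiment requires the fungus to be unaffected inside a lung, which is a stronger claim than a high MIC.

Medium lipids could hide the activity of a fatty acid synthesis inhibitor, but plain RPMI supplies essentially none. Host lipids would, if anything, protect the fungus further. The step from 35°C to 37°C is small, pH 7 is reasonably close to tissue, and 72 hours is adequate for Cryptococcus.

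The atmosphere is harder to dismiss. CLSI testing was designed for reproducible growth in room air, with MOPS providing the buffering, and your warm room will contain almost no carbon dioxide. The lung contains about 5%. For C. neoformans, that concentration is a real stress, and coping with it involves adjusting membrane lipids. A compound that restricts unsaturated fatty acids acts on that same system. Partial inhibition might therefore be harmless in air and limit growth in the host. This is only a mechanistic risk, but all three strains could share it, and fluconazole controls run in air would not reveal it.

If that happened, the compound would reduce fungal burden, inflammation would fall in consequence, and you would credit the host. Even partial slowing could matter over days of infection, and visible growth in a round-bottom well would not exclude it.

I would conclude that C. neoformans tolerates the compound in air, and that its suitability remains unproven. Before using mice, repeat the dilution series in air and 5% carbon dioxide side by side at 37°C, keeping the medium pH matched and quantifying growth against vehicle. Proceed only with a strain unaffected at and somewhat above 8 µg/mL in carbon dioxide. I am unsure whether susceptibility will shift, but confident that the present result cannot exclude it.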